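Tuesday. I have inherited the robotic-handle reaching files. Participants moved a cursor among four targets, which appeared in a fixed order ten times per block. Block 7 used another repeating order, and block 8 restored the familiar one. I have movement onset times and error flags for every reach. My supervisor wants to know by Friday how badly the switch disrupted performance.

I shouldn't just pool blocks. People begin adapting within two or three repetitions, lowering block 7's average, and need similarly long to readjust, raising block 8's. Both shrink the contrast.

I'll fix two-repetition windows now, then plot median correct onset time per repetition. Initial cost is early block 7 minus late block 6. Adaptation is early minus late block 7, less that difference in block 6. Block 8's recovery gets reported separately.

These timings are unvalidated for reaching, so if block 7 looks flat, I'll keep the steadier whole-block score.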